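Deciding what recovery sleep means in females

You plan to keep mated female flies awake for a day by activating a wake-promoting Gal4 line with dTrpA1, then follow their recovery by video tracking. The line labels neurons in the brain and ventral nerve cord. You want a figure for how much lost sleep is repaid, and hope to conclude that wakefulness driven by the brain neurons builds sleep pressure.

Possible problem: Dividing sleep regained by sleep lost assumes that the first follows from the second. The two phases can require different cells. With at least one sleep-promoting driver, in males kept in constant darkness, tsh-Gal80 suppresses cord expression and removes the post-activation drop while leaving marked sleep induction. Parental controls cannot expose such a split.

Whether this extends to females or wake-promoting lines has not been shown. One wake-promoting driver costs males comparable sleep with or without tsh-Gal80, but those males have no clear rebound, so they do not settle your question.

Procedure:

1. Prepare driver plus dTrpA1 females with and without tsh-Gal80, and parental controls for each. Match age and mating status.
2. Image a GFP reporter in female brains and cords, with and without Gal80, at identical confocal settings. Check that cord signal is suppressed and the brain pattern is spared.
3. Track all groups together for one baseline day at 22°C, 24 hours at 29°C and one recovery day at 22°C.
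4. Subtract each fly's baseline sleep from its activation sleep and, separately, from its recovery sleep. Compare these changes with those of the matching parental controls.
5. Test directly whether the effects differ with and without Gal80 in each phase. Significance in one genotype but not the other is not that test.
6. Look at sleep loss first. Interpret recovery only if the loss is comparable, since flies that lose less may simply have less to repay.

Resolution: If recovery sleep is unchanged despite confirmed suppression, report that it does not need cord expression, with homeostasis as a possible explanation. If it shrinks or disappears, report a contribution from tsh-Gal80-sensitive cells, and leave the original repayment figure out of your argument that the brain neurons build sleep pressure.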